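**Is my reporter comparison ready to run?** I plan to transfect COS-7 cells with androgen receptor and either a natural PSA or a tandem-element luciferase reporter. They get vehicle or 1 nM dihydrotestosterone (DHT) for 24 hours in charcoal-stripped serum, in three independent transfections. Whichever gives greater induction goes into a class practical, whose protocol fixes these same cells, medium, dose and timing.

**Best answer:** You are judging two responders at one input strength. That can make a capable system look dead when it merely has a higher threshold. For instance, a biotin pulse sufficient for protein tagging in cell lines can yield nothing in primary T cells, possibly because their own enzymes compete for biotin.

Your PSA wells may indeed be flat. Despite DHT's tight binding, that promoter can be almost silent at 1 nM and strong at 10 nM, while tandem elements respond at both. Labs differ on this, so titrate if you ever need to describe its full response.

But a false negative requires a claim beyond the dose tested, and your practical fixes that dose. A reporter that needs more hormone is the wrong one for your class. Run the comparison as written and take the winner.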